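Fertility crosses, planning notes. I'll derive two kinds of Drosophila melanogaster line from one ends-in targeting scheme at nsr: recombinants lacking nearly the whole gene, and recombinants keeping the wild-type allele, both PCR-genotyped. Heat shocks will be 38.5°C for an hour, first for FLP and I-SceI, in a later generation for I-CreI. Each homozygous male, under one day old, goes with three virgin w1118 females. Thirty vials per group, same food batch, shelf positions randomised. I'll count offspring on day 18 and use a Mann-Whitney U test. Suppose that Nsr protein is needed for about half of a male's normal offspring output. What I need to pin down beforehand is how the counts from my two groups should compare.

Let's start with what else could make our groups differ. Targeting can leave stray mutations, and FLP and the nucleases act on DNA, but both kinds of line go through the same scheme. Incidental damage would have to track the deletion and substantially alter male fertility, which is unlikely. The deletion itself could disturb a neighbour, but nothing here suggests that it does.

Heat at 38.5°C can damage developing sperm, but we shock the ancestors of both groups, and our test males make their sperm unheated. Their youth at pairing costs little, since they soon mature, and the food and w1118 females are shared.

Could the vials distort our counts? Crowding could narrow the gap, but erasing it would require even half-sized broods to fill the vial's capacity, which is unlikely with three females and adequate food. At about 25°C, day 18 also falls just before grandchildren should emerge, so we need only exclude the parents.

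We should therefore expect deletion males to give roughly half as many offspring per vial as wild-type recombinants. The distributions may overlap, but with thirty vials each, the Mann-Whitney test should readily detect the drop.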